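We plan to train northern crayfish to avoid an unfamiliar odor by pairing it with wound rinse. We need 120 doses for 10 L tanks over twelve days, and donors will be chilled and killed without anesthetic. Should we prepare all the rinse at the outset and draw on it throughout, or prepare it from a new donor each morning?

**Best answer:** Drug carryover is the obvious concern in a learning experiment, but your donors get no anesthetic.

Your second option pays off only if keeping a signal destroys it. That is often assumed too readily, since the small part that gets detected may be tougher than the specimen it came from. Microscopists meet this in frozen brain sections: free fluorescent proteins disappear, probably by leakage, while those fused to certain membrane channels still glow after solvent treatment.

For you, distrusting storage would mean twelve donors instead of three, and donor differences could masquerade as differences in learning.

Prepare it at the outset. Promptly frozen northern crayfish rinse can trigger alarm for about a month, though why is unknown. Filter and pool 100 mL from each of three donors, including both sexes, and freeze fifteen 20 mL aliquots at −20°C. Each day, thaw one and dilute it to 200 mL, giving ten doses to use within 3.5 hours. Freezing hasn't worked for every lab, so confirm that thawed cue slows untrained animals more than water does, both before training and near its end.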